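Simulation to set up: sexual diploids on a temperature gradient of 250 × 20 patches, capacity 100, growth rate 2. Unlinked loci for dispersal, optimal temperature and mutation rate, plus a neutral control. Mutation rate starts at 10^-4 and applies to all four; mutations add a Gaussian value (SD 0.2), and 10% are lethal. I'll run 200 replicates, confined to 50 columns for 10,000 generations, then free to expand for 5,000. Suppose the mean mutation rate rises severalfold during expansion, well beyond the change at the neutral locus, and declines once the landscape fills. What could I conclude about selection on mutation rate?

Your neutral locus shares the mutation supply, bottlenecks and allele surfing, so the main question is whether it also shares the scale. I take the Gaussian steps to act on log mutation rate, since steps of 0.2 on a raw rate of 10^-4 would be nonsensical. Symmetric log steps can raise an arithmetic mean without selection, but at your starting rate, 5,000 generations add a variance of roughly 0.02 in log10 units, inflating the mean by only about 5%. That falls far short of severalfold, and summarising both loci identically accounts for it.

You might also wonder whether 10% lethality makes mutation too cheap. A higher cost could shrink or abolish the rise, but a low cost cannot push the rate above neutral expectation. That requires a benefit, and the later decline indicates that the cost is effective.

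You could conclude that, in this model, expansion indirectly selects for higher mutation rates, and that selection reverses once the landscape fills. The likely mechanism is that mutator alleles travel with the beneficial dispersal or temperature alleles they generate, because small, inbred front populations preserve those associations even between unlinked loci. The size of the rise depends on your parameters, and separating the two benefits would require runs with each trait's evolution disabled.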